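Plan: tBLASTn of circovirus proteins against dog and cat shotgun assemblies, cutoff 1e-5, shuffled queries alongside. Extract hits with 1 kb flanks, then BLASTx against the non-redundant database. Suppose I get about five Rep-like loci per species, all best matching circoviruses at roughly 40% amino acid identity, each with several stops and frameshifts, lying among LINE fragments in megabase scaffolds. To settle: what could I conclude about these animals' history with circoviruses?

You could conclude that circoviruses, or close relatives, entered the germline of these animals' ancestors long ago, leaving endogenous viral fossils.

Could free viral DNA have been joined to host sequence during cloning or assembly? A replicating virus needs an intact Rep, whereas these copies each carry several stops and frameshifts, as expected after prolonged decay in a host genome. Contamination would have to supply broken genes and splice them into repeat-rich megabase scaffolds about five times per species, which is implausible.

The loci say nothing about current infection. If dog and cat share an insertion with orthologous flanks, it predates their split, roughly 55 million years ago.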